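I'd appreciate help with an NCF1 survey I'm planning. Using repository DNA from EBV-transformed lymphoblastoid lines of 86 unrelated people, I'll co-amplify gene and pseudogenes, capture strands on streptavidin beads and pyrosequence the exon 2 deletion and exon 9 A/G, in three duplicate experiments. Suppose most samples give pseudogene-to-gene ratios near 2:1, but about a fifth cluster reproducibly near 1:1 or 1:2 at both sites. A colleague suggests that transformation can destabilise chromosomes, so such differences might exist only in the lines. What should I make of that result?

I start with what this kind of ratio assay was built for: constitutional DNA, typically from blood. It assumes that all cells carry the same copies and that gene and pseudogenes amplify equally. Do lymphoblastoid lines qualify? Generally they do, although they can become clonal and acquire abnormalities with prolonged culture.

How much instability would my explanation need? Each chromosome 7 normally carries one gene and two pseudogenes, so gaining or losing a whole chromosome leaves 2:1 unchanged. About 17 independent lines would need local rearrangements at 7q11.23, each taking over most of its culture. That far exceeds what I'd expect from transformation, and partial takeovers would give scattered intermediate values. An odd line could be affected, but hardly a fifth.

Could amplification bias do it? A variant under a primer could reproducibly distort one assay, but I wouldn't expect separate exon 2 and exon 9 amplicons to agree on the same simple ratios.

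Inheritance explains those clusters easily. These nearly identical repeats undergo germline crossover and gene conversion, and six copies divided 4:2, 3:3 or 2:4 give exactly your values.

I'd therefore read the result as inherited variation in the proportions of pseudogene-like and gene-like NCF1 copies. Report it as ratios, since the assay doesn't establish total copy number or whether every gene-like copy functions. Finding the same classes in uncultured blood DNA would answer your colleague directly, and I expect you would find them.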